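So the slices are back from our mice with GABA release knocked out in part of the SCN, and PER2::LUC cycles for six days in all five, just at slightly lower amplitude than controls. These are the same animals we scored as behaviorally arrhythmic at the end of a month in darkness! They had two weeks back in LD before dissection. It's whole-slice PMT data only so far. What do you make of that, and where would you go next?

The likeliest reading is that the molecular clock still runs but cannot impose its timing on behavior without that GABA output. That fits published SCN Vgat deletions, in which behavior deteriorates while slice PER2 rhythms largely persist.

Two alternatives remain:

- The two weeks in LD, or dissection itself, may have resynchronized an SCN that had lost coherence in darkness. Your slices and behavior sampled different states, so this is the main gap.
- The PMT signal may come mostly from unaffected cells, hiding a disorganized targeted region. Slightly lower amplitude says little, since it also varies with the cut.

Next, I would dissect directly from a month of darkness, under infrared, alongside re-entrained mutants and controls, about five or six each. Stagger dissection times, because peaks that track the time of cutting reveal resetting. Use camera imaging if possible to see regional and cellular synchrony.

Poor coherence only in the mutants taken from darkness would mean LD restored the network. Coherent rhythms without resetting would favor an output defect, which you could test by recording SCN and subparaventricular activity in vivo.

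Meanwhile, compare damping in your existing traces and check the actograms. Immediate loss of rhythm in darkness favors failed output, while gradual fading favors desynchronization.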